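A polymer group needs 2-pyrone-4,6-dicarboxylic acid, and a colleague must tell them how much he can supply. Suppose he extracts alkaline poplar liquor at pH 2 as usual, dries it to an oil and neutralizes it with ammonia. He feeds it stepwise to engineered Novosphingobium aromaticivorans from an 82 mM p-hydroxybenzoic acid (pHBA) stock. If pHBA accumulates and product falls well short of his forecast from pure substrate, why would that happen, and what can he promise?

His forecast treats the extract as pure pHBA, but concentrated feed from this oil can convert poorly even when added in steps. It can also hold about four ammonium ions per pHBA instead of one. Other extracted acids probably account for that excess. The reason for the poor conversion is less clear, since either ammonium or co-extracted organics could cause it.

He should total the ammonium from neutralization, medium and pH control, taking 100 mM in the reactor as a rough warning. To separate the explanations, he can give small buffered cultures extract, pure pHBA, or pure pHBA with matched ammonium salt, keeping pHBA under 20 mM. If salt and extract impair conversion alike, he should lower ammonium. If only extract does, he should target organics.

For the delivery, he should test weaker feeds first. If their titers are inadequate, he can try extracting at pH 5.5 and back-extracting into water. That brings the ratio near one, though an advantage at equal strength isn't established. He should promise only what the measured conversion of his final feed supports.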